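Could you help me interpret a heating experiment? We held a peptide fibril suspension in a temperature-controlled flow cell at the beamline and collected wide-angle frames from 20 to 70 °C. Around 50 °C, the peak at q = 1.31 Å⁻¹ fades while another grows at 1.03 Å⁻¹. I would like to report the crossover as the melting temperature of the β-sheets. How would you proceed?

Such curves arise from the whole lattice, so repacking can remove the 4.8 Å reflection while β-sheets survive. Your new spacing, d = 2π/q = 6.1 Å, might represent stacked sheets, despite being less than the usual 8–12 Å. Only aligned-sample diffraction could test that tentative assignment. Repeat the same heating schedule with infrared spectroscopy, using matched, trifluoroacetate-free peptide in D₂O. If a strong, narrow band near 1620 cm⁻¹ persists and cryo-electron microscopy of the heated sample shows fibrils, report repacked β-sheets. For now, call the crossover a packing transition.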